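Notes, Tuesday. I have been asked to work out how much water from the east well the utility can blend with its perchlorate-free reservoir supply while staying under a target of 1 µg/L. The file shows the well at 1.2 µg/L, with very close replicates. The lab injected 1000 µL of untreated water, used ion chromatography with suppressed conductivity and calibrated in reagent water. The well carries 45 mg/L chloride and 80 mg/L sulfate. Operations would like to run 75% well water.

The tempting sum is 0.75 × 1.2 = 0.9 µg/L, but I need to trust the 1.2 first. Even these ordinary salt levels leave a tail that distorts the perchlorate peak, and readings near 1 µg/L can be 30–50% low. Larger injections and lower concentrations make it worse. Close replicates merely repeat the loss.

I will ask the lab to spike similar perchlorate-free water at 1, 2 and 5 µg/L and inject 500, 750 and 1000 µL. Recovery is the spiked water's response divided by that of an equal reagent-water standard. Laboratories differ on this effect, so I need our own figures.

The well concentration is then about 1.2 divided by recovery at 1000 µL and a comparable level. If recovery were 0.6, the well would hold 2 µg/L and the proposed blend 1.5 µg/L. The largest allowable well fraction, target divided by concentration, would be one half before any safety margin.

I will call the proposed blend a probable exceedance until mass spectrometry or matrix-matched calibration settles the well's concentration.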